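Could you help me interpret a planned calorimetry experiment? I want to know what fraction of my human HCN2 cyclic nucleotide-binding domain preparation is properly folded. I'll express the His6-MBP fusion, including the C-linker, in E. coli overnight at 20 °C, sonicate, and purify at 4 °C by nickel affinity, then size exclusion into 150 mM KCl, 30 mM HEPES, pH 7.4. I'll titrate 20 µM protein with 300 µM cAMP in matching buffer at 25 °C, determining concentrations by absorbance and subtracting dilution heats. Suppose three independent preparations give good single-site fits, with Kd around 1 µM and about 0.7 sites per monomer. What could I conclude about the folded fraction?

The fitted stoichiometry counts sites that can accept cAMP during the titration. Your conditions should measure that well, since the protein concentration is about 20 times the Kd. To equate it with the folded fraction, however, every folded site must start empty.

E. coli makes its own cAMP, so could some survive purification? A micromolar ligand might seem easy to wash away, but the protein on the nickel resin, and often in the size exclusion peak, is far more concentrated than the Kd, so released cAMP tends to rebind. The C-linker also supports cAMP-favoured oligomerization, which can stabilize the bound state. Your cold, native purification has no step designed to strip nucleotide, so partial occupancy is a realistic expectation.

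Occupied sites would give essentially no binding heat. A fully folded preparation with 30% of its sites filled could therefore give the same stoichiometry as one that is 30% misfolded, with an equally good single-site fit. Three preparations would reproduce the same carryover, and subtracting dilution heats would not correct it.

To distinguish these cases, denature a known amount of protein, remove the precipitate and measure the released cAMP by HPLC or LC-MS. If carryover explains the whole shortfall, 20 µM protein should release about 6 µM cAMP. The A260/A280 ratio is only a weak check because MBP dominates the absorbance. Add the measured occupancy to your fitted stoichiometry, or repeat the titration after extensive washing and dialysis, with nucleotide removal confirmed.

As planned, you could conclude that about 70% of monomers have an available, functional site. Assuming accurate concentrations, that is an approximate lower bound on the folded fraction, which could be as high as 100%.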